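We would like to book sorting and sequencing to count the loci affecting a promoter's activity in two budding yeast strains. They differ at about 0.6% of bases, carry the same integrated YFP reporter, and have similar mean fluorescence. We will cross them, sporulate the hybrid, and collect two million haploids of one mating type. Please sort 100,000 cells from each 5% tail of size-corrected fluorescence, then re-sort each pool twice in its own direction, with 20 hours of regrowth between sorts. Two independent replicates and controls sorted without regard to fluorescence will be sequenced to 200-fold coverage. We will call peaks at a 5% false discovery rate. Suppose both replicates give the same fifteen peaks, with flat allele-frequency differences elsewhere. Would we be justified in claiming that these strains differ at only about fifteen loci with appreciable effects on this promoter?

Fifteen peaks found in both replicates would very probably be real. Keeping 100,000 cells at each sort makes drift small, size correction removes an obvious source of false signal, and the control pools should expose alleles that merely favour regrowth. Three rounds of selection also amplify modest effects, so at 200-fold coverage I would not expect you to miss many isolated loci of appreciable size.

The word "only" asks for more, because it requires each peak to contain one locus and each flat region to contain none. Your strains differ at roughly 70,000 positions, or one every 170 bases. Yeast recombines at about one centimorgan per three kilobases, so variants ten kilobases apart are separated in only about 3% of spores. After one meiosis, you are mostly selecting long blocks of variants according to their summed effect.

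Consider two neighbouring alleles from one parent, one raising expression substantially and the other lowering it equally. Nearly every spore inherits both or neither and shows no net effect. The rare recombinants can be enriched by sorting, but they start so scarce that a close pair can leave the region looking flat. Likewise, several neighbours acting in the same direction will merge into one peak. Both replicates share this linkage, so they would agree on the same undercount, and deeper sequencing would do little to resolve it.

Is such cancellation plausible in these strains? Their similar means, together with fifteen peaks, would already suggest that each carries both raising and lowering alleles. That does not prove that any lie close together, but your data could look much the same with fifteen causal loci or several times as many, and I cannot tell which is nearer the truth.

I would book the work as a mapping experiment and report about fifteen reproducible regions with detectable net effects on the reporter. Treat that as an approximate lower bound on the number of loci, and leave out the claim that there are only fifteen.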